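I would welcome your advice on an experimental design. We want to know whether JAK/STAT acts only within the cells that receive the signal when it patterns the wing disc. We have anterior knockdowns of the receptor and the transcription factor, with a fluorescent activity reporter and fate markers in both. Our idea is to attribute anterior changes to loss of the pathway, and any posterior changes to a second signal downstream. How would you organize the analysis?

The customary design treats untargeted tissue as having normal JAK/STAT activity, and here that assumption fails. The pathway holds down expression of its own ligand, Unpaired. Both knockdowns therefore create a ligand source, and posterior fate changes may reflect too much JAK/STAT without any second signal.

Start by measuring each compartment against the equivalent area of separate, identically imaged control discs. Expect less reporter anteriorly and more posteriorly, although the magnitude and range are uncertain and need measuring. Then repeat the inhibition with dominant-negative Dome. It may be gentler, but it retains Unpaired, making it your best tool for asking what the targeted cells themselves require.

In the knockdowns, use in situ hybridization through third instar to look for elevated, unrefined upd, and score posterior mirror loss and ectopic Nubbin. Finally, add the truncated receptor to dome RNAi, choosing a hairpin against the missing intracellular segment so that the trap is still made. If ectopic wing tissue disappears, escaping Unpaired is the likely cause. Keep your driver anterior, because posterior inhibition brings its own survival and proliferation defects.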